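Does a cold lysate with protease inhibitors stay as it was made? Not always. During a long incubation with beads, a truncated protein can be degraded while its full-length counterpart survives, possibly by proteasomes that escape the inhibitors. Its poor capture of a partner is then misread as weak binding. Any activity left unblocked can reshape a sample during handling.

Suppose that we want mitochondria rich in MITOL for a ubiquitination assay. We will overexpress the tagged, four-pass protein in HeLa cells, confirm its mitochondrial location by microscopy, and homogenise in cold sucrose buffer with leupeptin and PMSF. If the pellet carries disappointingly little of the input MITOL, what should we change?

This buffer also blocks only some enzymes. MITOL corresponds to the vanishing bait, and the ATPase p97 is probably the overlooked machine. We might blame poor import for a loss that occurred after lysis. The suspected reaction, however, is extraction from the membrane, so a proteasome inhibitor would be the wrong remedy.

Blot the supernatant first, because a substantial share of tagged MITOL can move there during fractionation. Then lyse with 10 µM NMS-873 to inhibit p97, remove nuclei, and take successive pellets at 3,000 × g and 100,000 × g. The first is the mitochondria-rich one. The drug has not been shown to help independently of these spins, so compare recovery against vehicle before scaling up.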